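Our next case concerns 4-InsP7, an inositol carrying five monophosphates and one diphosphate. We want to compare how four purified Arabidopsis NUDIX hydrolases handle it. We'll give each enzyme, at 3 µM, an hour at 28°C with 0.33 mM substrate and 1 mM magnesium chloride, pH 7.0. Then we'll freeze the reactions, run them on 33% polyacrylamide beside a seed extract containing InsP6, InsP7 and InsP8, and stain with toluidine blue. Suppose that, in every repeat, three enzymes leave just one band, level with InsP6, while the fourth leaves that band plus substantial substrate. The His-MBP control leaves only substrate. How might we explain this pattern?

Removing the terminal phosphate from the diphosphate of 4-InsP7 gives InsP6, which fits the new band. The unchanged substrate in the His-MBP control argues against spontaneous hydrolysis, breakdown during freezing or electrophoresis, and a phosphatase routinely carried through purification.

Gel position alone does not prove identity. Removing a monophosphate while retaining the diphosphate would also give a six-phosphate species, which might migrate near InsP6. To change the interpretation, however, these enzymes would have to attack a phosphate ester, spare the anhydride and stop after one step. NUDIX hydrolases characteristically cleave phosphoanhydrides, and this substrate has exactly one. A single product with no ladder beneath it is what that chemistry predicts, so the alternative is unlikely. Capillary electrophoresis mass spectrometry against authentic InsP6 could confirm the assignment.

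The single endpoint does limit the comparison. Complete conversion requires 110 turnovers per enzyme, or roughly two per minute, so the three enzymes that finish could have very different rates. If the fourth leaves about half its substrate, it has averaged roughly one turnover per minute. That could reflect slower catalysis, a smaller active fraction, or greater sensitivity to conditions such as the limited free magnesium.

The likeliest explanation is that all four enzymes hydrolyse the diphosphate at position 4, yielding InsP6 and inorganic phosphate, and stop because no anhydride remains. Three reach completion within the stain's detection limit, while the fourth preparation is less active under these conditions. A time course with less enzyme would rank the three and show how far the fourth lags.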